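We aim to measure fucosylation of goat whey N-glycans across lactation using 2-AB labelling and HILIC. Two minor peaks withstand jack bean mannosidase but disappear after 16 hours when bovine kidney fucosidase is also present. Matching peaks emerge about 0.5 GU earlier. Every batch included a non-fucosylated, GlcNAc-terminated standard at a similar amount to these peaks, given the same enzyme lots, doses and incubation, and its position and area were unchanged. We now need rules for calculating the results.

The GlcNAc-terminated standard came through the combined digest intact, and that determines how we will read these profiles. Some bovine kidney fucosidase preparations contain enough β-N-acetylglucosaminidase that a long incubation may uncap minor glycans and hand them to mannosidase. Where that possibility remains open, a lost peak needs its own glucosaminidase digest and a mass measurement before being scored as fucosylated. Here, a susceptible substrate met the same enzymes under matching conditions and lost nothing. We will therefore use the conventional interpretation without further digests.

1. We will pair each disappearing peak with its product about 0.5 GU earlier and assign the parent as fucosylated.
2. We will integrate the parents in the undigested profile, together with any other assigned fucosylated peaks.
3. We will divide their summed area by the total glycan area and multiply by 100.
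4. We will plot this percentage against lactation stage for each animal.

The methods section will record the enzyme lots and the behaviour of the standard, since the conclusion applies to those preparations.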